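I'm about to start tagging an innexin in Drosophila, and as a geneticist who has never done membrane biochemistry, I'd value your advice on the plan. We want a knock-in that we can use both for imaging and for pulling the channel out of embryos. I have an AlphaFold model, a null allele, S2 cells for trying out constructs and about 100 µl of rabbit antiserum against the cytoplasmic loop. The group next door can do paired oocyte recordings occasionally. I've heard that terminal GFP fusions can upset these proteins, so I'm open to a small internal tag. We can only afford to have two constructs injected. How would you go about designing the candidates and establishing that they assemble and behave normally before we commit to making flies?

I'd screen four to six constructs carrying ALFA or V5 with short flexible linkers. Choose poorly conserved, low-confidence AlphaFold stretches in the C-terminal tail and cytoplasmic loop. Avoid the pore-lining N terminus, the extracellular docking loops and, ideally, your antiserum's target.

Compare each with untagged protein in S2 cells, looking for plaques at cell contacts. Then try 1% digitonin or DDM extracts for pulldowns and blue native blots. Save the antiserum for comparing oligomers, and probe a duplicate blot for the tag. Either antibody can miss an assembled channel if its epitopes are buried or disrupted, so don't reject a construct on a missing band alone.

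Send the best two for paired oocyte recordings, with any required partner innexin and Cx38 antisense to suppress endogenous coupling. Inject those that couple, preferably at different tag sites, then test each knock-in over your null, including maternal function.

For live imaging, ALFA allows a genetically encoded fluorescent nanobody, though that needs its own functional check.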